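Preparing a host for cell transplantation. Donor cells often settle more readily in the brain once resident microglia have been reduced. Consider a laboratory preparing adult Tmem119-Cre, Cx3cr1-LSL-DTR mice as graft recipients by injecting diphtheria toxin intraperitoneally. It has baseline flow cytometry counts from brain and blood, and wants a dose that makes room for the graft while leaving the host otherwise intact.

Cell counts describe only the organs and days sampled, whereas injected toxin can kill receptor-bearing cells throughout the body. Adult lung interstitial macrophages express both Tmem119 and Cx3cr1, and about one tenth of a microglia-reducing dose removes them in this cross. Therefore, look up both genes across organs and collect wherever they overlap, always including lung. Compare 0, 50, 150 and 500 ng per mouse on days 1, 3 and 7, counting interstitial macrophages separately from alveolar ones. Low doses reveal which population goes first, and early harvests catch losses before recovery hides them.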